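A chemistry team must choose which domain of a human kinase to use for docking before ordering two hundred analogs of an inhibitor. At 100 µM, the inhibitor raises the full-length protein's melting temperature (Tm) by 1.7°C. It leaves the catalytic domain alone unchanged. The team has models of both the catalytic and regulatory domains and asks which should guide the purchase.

Most people would dock against the regulatory domain, since deleting it abolishes the shift. But consider how shifts arise. Binding to the folded state adds stabilization of RT ln(1 + C/Kd) per independent site, where C is free ligand concentration. Several feeble hydrophobic contacts can therefore equal one partly filled pocket, and deleting the domain removes either.

It follows that you need a nonspecific comparator. Run the detergent CHAPS at 100 µM on both constructs, matching buffer and DMSO, and calculate ΔTm = Tm(additive) − Tm(vehicle) from replicates. Detergents that favor the unfolded state lower Tm instead, and laboratories report mixed outcomes, so establish your kinase's own direction and magnitude. Similar patterns leave the location unresolved.

A single pocket also fills up. Using surface plasmon resonance with a known ligand as a control, test twofold dilutions from about 200 µM, if soluble, and fit response = Rmax × C/(Kd + C). Require a plateau, with Rmax no greater than the immobilized protein response times the inhibitor-to-protein molecular weight ratio. Without that evidence, neither model should direct the order.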